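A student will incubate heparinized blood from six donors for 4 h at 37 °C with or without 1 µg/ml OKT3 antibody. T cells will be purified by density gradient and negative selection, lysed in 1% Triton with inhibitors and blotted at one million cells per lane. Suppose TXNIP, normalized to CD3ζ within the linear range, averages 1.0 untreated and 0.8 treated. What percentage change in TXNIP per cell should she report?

She cannot report a percentage change per cell from these ratios. The apparent 20% decrease probably understates the true fall.

Normalizing to CD3ζ assumes that each cell yields the same amount in both conditions. However, OKT3 binds the receptor complex that contains CD3ζ, driving its internalization and degradation within hours. Activation can also move some ζ into Triton-insoluble material. At 1 µg/ml for 4 h, a substantial loss is likely, and it affects only the treated samples. Using six donors and staying in the linear range will not remove that bias.

The true TXNIP fold change is 0.8 multiplied by the fold change in recovered CD3ζ per cell. For illustration, if CD3ζ fell by a quarter, TXNIP fell by 40%, and if CD3ζ halved, TXNIP fell by 60%.

Because she loaded equal cell numbers, she can reanalyse the TXNIP bands against a total-protein stain, which should change little in 4 h, or reprobe for a stable reference. She should then report the mean of the paired donor changes.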